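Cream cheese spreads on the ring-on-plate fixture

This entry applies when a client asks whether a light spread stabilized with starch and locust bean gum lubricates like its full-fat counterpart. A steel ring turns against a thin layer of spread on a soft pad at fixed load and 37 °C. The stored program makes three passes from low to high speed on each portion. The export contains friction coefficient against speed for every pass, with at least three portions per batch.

1. Keep rest times and pass durations identical, because both warming and shearing change a spread.

2. Retain pass 1, which is your only record of the nearly intact product. Thickened light spreads can lose more friction between passes than full-fat ones, so deleting it as running-in can make different products look alike.

3. At each speed, sum the values for one product and one pass number over fresh portions, and divide by the number of portions. Calculate their standard deviation too. Passes on one portion represent different states, so mixing them blurs the comparison.

4. Compare products on a separate log-speed plot for each pass, since a gap may close with working. Confirm recipe differences in independent batches.

5. Report (μ₁ − μ₃)/μ₁ at the friction peak for each portion to show how much it changed.

6. Reload the same cleaned pad to test the cause. If high initial friction returns, permanent wear cannot explain the drop. Omit pass 1 only if it reflects pad conditioning alone, and pool passes only if they agree within replicate scatter for every product.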